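When does a measurement stop describing the thing it was meant to follow? In a young minipig, the skull remodels while the brain grows little and tilts beneath it. Months later, a surgical opening frames different cortex, and labelled sites hidden under its outer rim can be mistaken for failed labelling.

On glass-fibre strips that separate blood, the plasma looks uniform, yet for unknown reasons it yields most protein beside the red cells. Cutting nearer that edge for one group makes its blood seem richer. In both cases, a change in the portion examined is credited to the subject.

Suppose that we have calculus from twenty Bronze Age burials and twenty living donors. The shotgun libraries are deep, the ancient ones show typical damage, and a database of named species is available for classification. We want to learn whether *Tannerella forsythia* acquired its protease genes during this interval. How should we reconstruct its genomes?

A reference genome would be our opening in the skull, and it too can frame different things at different times, since unlisted species map to their nearest relative. If their share varies with age, their gene content becomes a false trend. No fixed cutting position can help here, because the populations are intermingled and must be separated by sequence.

Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin. Pooling them suggests recent acquisition, although true ancient *T. forsythia* has both genes. Assemble and bin each sample separately, keeping genomes at least 50% complete and under 10% contaminated. Cluster them with genomes from across the genus at 95% average nucleotide identity. Only then choose references and compare gene frequencies within each species, confirming absences by read mapping.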